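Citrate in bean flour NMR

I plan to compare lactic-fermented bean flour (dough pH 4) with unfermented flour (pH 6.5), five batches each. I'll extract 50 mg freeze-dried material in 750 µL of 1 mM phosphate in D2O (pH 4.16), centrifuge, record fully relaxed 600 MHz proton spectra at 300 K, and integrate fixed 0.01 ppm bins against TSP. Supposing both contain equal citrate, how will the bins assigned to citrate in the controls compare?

Let's start with what sets the pH in each tube. We have 0.75 µmol of phosphate, at a pH where it barely buffers, against 50 mg of flour carrying roughly tens of micromoles of buffering groups. The flour wins, so our fermented extracts stay near pH 4 and our controls near 6.5.

Citrate has pKa values around 3.1, 4.8 and 6.4, so it titrates across that gap. We expect its two doublets at roughly 2.5 and 2.7 ppm in the controls, moving to roughly 2.7 and 2.85 ppm after fermentation. That is some 15 to 20 bins. Would referencing cancel it? TSP also titrates, but moves only about 0.02 ppm, which is far too little. Full relaxation preserves the area, but cannot keep it in the same bins.

So the control-assigned bins will read much lower in the fermented samples despite equal citrate, although some may catch the other doublet as it moves. Bins further downfield will rise, and the false depletion will repeat across batches. We should use a stronger buffer, such as 100 to 200 mM phosphate near pH 7, and check and adjust each extract. Alternatively, we can locate and integrate citrate in each spectrum, confirming it with a spike.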